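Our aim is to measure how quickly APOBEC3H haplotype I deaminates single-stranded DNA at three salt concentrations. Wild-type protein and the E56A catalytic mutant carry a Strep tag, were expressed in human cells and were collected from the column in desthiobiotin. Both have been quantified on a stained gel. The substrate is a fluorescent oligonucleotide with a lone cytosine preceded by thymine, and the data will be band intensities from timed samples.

We will use the eluted protein in an ordinary solution assay. Loss of all detectable activity on elution is a concern for GST-tagged haplotype I made in insect cells and released from glutathione resin. That fusion should be tested on freshly washed beads, since its eluate can give a false negative. Ours is Strep-tagged protein from human cells, which remains active after desthiobiotin elution. Keeping it on resin would only make rates harder to interpret.

1. We will prepare reactions with equal enzyme amounts and 100 nM substrate, varying only the salt. Salt carried in with the protein will count towards each total.
2. Reactions will run at 37°C. We will withdraw and stop samples at intervals over two hours, adjusting the enzyme amount across all conditions if conversion is too fast or slow to follow.
3. Stopped samples will be brought to the same salt concentration, treated with uracil DNA glycosylase followed by alkali, and resolved on a denaturing gel.
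4. Each lane will be scored as product/(product + remaining substrate), after background subtraction.
5. A run will be accepted only if E56A and glycosylase-free reactions lack product. A uracil-containing oligonucleotide must also be cleaved efficiently in every condition, so that an effect on detection is not mistaken for an effect on deamination.
6. We will fit a line to the early, linear part of each time course. Multiplying its slope by 100 nM will give the rate of product formation.
7. We will repeat the series with independent preparations and report each rate with its spread.

If all signals are faint, we will test RNase A in parallel, as bound RNA can inhibit this enzyme. Provided the controls pass, a reproducible drop in rate between conditions will be read as an effect of salt.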